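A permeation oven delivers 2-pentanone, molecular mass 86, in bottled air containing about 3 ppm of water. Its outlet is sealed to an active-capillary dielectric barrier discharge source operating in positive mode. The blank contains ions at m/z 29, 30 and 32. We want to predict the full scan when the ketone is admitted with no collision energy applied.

Begin with the reagent ions. Humid discharges supply H₃O⁺ and its hydrates, but little water is available here. The peaks at 30 and 32 are NO⁺ and O₂⁺•, which suggests an adduct at 116 or radical-cation fragments. However, m/z 29, probably N₂H⁺, can dominate, and it donates a proton.

For BH⁺ + M → MH⁺ + B, removing the proton costs the proton affinity PA(B), and attaching it returns PA(M). Therefore:

Energy released = PA(M) − PA(B).

Take about 830 kJ/mol for the ketone. With water as B, 830 − 691 gives about 140 kJ/mol, and MH⁺ largely survives. With nitrogen, 830 − 494 gives about 340 kJ/mol, enough for rearrangement and cleavage.

Collision-induced dissociation also breaks MH⁺ by giving it excess energy, so the two spectra should look alike. We therefore predict strong m/z 45 and hardly any 87.

This mechanism is inferred from few compounds. Test it by generating 87 in humidified air and fragmenting it near 20 V in argon. Shared major fragments and a weak radical-cation peak at 58 support it.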